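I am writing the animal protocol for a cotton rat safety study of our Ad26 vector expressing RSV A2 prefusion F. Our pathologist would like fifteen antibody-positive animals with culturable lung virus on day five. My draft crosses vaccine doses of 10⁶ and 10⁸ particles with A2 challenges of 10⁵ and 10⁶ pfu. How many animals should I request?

Redesign before ordering, because seroconversion almost always protects lungs against A2. The larger inoculum mainly risks extra background alveolitis. Use 10⁵ pfu of RSV B Wash 18537 together with 2×10⁵ to 6×10⁵ vaccine particles, weighted toward the lower dose. Both your current doses would cross-protect against B. The window may shift between lots, so pilot two- to threefold dilutions, looking for about three quarters seroconverting. Then divide fifteen by the fraction both seropositive and infected. If that is a third, request 45 plus spares, controls and a protective-dose group.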